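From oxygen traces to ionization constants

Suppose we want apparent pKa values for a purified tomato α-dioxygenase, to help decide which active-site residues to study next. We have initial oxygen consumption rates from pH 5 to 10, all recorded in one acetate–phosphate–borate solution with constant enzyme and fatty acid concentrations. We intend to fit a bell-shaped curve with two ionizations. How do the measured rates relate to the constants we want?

Remeasure in separate buffers before fitting, because phosphate can suppress α-dioxygenases, as can some sulfonate buffers such as PIPES.

To see why this matters, write the rate in buffer B as

v(pH, B) = a(pH) × g(pH, B),

where a is the uninhibited rate and g is the fraction the buffer leaves. Normalizing to a reference pH, r, gives

v(pH, B)/v(r, B) = [a(pH)/a(r)] × [g(pH, B)/g(r, B)].

The last factor disappears only if g is independent of pH. A constant recipe cannot guarantee that, since protonation changes. Fitted pKa values may therefore describe inhibition and point to the wrong residues.

For two buffers at identical pH, however, a cancels:

v(pH, B₁)/v(pH, B₂) = g(pH, B₁)/g(pH, B₂).

This ratio isolates the buffer effect. Accordingly, collect rates in 0.1 M acetate (pH 5–6), Tris–HCl (7–9) and glycine–NaOH (9–10). Compare Tris with glycine at 9, and the original solution with each. Retain the old data only if the ratios stay near one, and never fit across a jump between buffers.

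The inhibition mechanism is unknown and few enzymes have been examined, so g cannot be predicted. Even a clean acidic limb may partly reflect substrate solubility.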